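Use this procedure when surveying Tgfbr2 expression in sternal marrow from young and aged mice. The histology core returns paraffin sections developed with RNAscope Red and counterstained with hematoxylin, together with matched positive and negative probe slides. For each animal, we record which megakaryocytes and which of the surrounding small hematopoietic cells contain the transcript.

1. Photograph every field in brightfield and again through a TRITC/Cy3 filter. Crowded, dark nuclei can conceal dots in small cells, so brightfield alone probably undercounts them. The existing red stain fluoresces.
2. Count fluorescent dots within brightfield outlines, because brightfield supplies the morphology. Disregard diffuse or green-channel signal as likely autofluorescence.
3. Image the negative probe identically and set thresholds passing under 1% of its cells, to limit false positives.
4. Reserve "not detected" for cells below threshold in fluorescence, with a working positive control, since hidden dots and degraded RNA both mimic absence.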